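If you break something and the system keeps working, what have you learned? Geneticists select Salmonella that survive an antibiotic by exporting a protective enzyme, supposedly through the flagellum. Yet many survivors stay resistant with flagellar export disabled, because an altered general secretion channel carries the enzyme out. Survival doesn't identify the exit.

Nor does position identify an attachment. Lamin proteins line the nucleus by linking to each other, but many are also moored to its membrane by a lipid. Weaken the linking, and the microscope picture can look normal. Both observations have two possible explanations that the readout cannot separate.

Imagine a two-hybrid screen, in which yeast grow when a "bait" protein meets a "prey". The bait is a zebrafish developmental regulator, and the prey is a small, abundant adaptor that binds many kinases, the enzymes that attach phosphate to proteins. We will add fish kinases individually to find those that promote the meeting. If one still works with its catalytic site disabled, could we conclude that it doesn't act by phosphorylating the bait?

Here too, one mechanism is broken and only the outcome is watched. The second exit, or spare mooring, would be the body of the kinase, gripping bait and prey at once. An enzyme could do this and add phosphate as well, and a sensitive growth test would miss the difference. Such bridging probably explains misleading results in similar screens, though for these fish proteins it remains a possibility to check.

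We could conclude only that activity isn't required in yeast. The hit should stay on the list, with phosphorylation undetermined. To classify it, express the bait in cultured mammalian cells with working kinase, disabled kinase or no added kinase, keeping protein levels comparable. Measure phosphate staining per unit of bait, and the share of bait captured by immobilized prey. If the working enzyme consistently raises both above both controls, advance it, regardless of the yeast result.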